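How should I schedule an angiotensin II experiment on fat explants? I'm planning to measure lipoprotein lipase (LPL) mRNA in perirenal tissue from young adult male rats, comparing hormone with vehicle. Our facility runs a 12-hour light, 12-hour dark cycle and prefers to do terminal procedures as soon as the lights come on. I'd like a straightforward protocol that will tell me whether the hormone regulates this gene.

Your facility's preferred slot is the thing to change. Fat collected at lights-on shows no detectable LPL mRNA suppression by angiotensin II, and neither does fat collected at mid-dark. Fat from fed rats does respond when taken 6 or 12 hours after lights-on. A 12-hour fast removes even the six-hour response, so routine scheduling can make an active hormone look inactive.

The likely reason is a shortage of phospholipase C β4. Isolated visceral fat cells need it for the suppression, and tissue levels peak in the latter half of the light phase and drop with fasting. LPL could instead be too low to fall further, or the pathway could be blunted downstream. The protocol is the same either way.

1. Leave food available overnight and up to euthanasia.
2. Collect six hours after lights-on, such as 13:00 for a 07:00 start. Twelve hours also works for mRNA, but mid-morning isn't established.
3. Keep depots separate, because the hormone raises LPL in inguinal subcutaneous fat.
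4. Use one preculture length throughout. It is unclear whether collection time still matters after about two days in culture.
5. Split each rat's fat between vehicle and treatment, including 1 µM angiotensin II for 12–24 hours as a reference. That dose is far above circulating levels.

If you're offered some other hour, check it first. Take fat from several fed rats at that hour and at six hours after lights-on, preculture identically, and apply vehicle or 1 µM hormone for 12 hours. Compare suppression directly between times, which reveals whether timing matters but not why. Keep the offered hour if both respond clearly and similarly, and switch if six-hour fat does better. If neither responds, examine food access, depot, peptide and explant health before dismissing the hormone.

For your first run, request fed animals six hours after lights-on.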